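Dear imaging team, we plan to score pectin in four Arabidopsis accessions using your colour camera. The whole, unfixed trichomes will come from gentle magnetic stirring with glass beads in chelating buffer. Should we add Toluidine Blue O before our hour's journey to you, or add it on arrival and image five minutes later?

Your second option gives a reagent little time to enter mildly handled cells. Anything still enclosed tends to be undercounted. Peptide from bacterial reactors can similarly go missing in an assay, probably because membrane vesicles shield it from the extracting acid.

Your trichomes probably shield their pectin from the dye, so staining on arrival would make all four accessions look deficient.

Please add it before leaving. Although five minutes colours most vortexed trichomes, stirred ones need about an hour. Mix 20 µL of rinsed suspension with 20 µL of 0.02% dye, and carry the closed tubes in a dark box at room temperature. Stagger them so that each gets 60 minutes. If many cells are still faint, we'll extend the time for all four.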